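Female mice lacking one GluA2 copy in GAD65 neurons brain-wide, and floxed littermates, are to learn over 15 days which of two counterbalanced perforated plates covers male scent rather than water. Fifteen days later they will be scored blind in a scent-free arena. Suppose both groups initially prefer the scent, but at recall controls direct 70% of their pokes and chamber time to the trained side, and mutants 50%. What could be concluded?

With no scent present at recall, a preference for the trained side must depend on memory of where the scent was. Counterbalancing removes a fixed side bias as an explanation, and blind scoring protects the comparison. Controls at 70% therefore remember the location, while mutants at 50% perform at chance, assuming the group difference is statistically reliable.

Could the mutants simply be unable to smell the cue, or uninterested in it? Either would prevent learning, but both predict a weak initial preference, and the mutants preferred the scent as controls did. A general change in activity is also a poor explanation, because the scores are proportions, and both pokes and chamber time give the same result.

GluA2 controls the calcium permeability and other properties of AMPA receptors, so reducing it could plausibly alter plasticity in inhibitory circuits. However, the deletion is brain-wide and is not confined to one stage of the task. A single delayed test cannot separate failure to form the association from failure to retain or retrieve it. A scent-free probe just after training would help with that distinction.

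The result supports the conclusion that a normal GluA2 gene dose in GAD65 neurons is needed for females to show a lasting, learned preference for a place associated with male scent, while their immediate attraction to that scent is spared. The responsible brain region and stage of memory remain open.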